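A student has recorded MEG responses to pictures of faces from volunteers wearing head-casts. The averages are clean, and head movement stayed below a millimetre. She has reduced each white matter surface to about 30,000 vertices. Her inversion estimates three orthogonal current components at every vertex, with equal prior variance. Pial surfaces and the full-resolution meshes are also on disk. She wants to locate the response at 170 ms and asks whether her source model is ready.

**When do white-surface normals limit fit?**

They do so when dipoles are fixed along them and the data are clean. Finer normals turn dipoles only about 10°, below the roughly 15° MEG resolves. Vectors joining paired white and pial vertices turn them about 25° and can improve fit.

**Does that apply here?**

No. Her three equally weighted components let current point in any direction, so the mesh supplies only positions.

**What should she do?**

She should keep the reduced mesh, compute three lead fields per vertex, invert as usual, and map current magnitude at 170 ms.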